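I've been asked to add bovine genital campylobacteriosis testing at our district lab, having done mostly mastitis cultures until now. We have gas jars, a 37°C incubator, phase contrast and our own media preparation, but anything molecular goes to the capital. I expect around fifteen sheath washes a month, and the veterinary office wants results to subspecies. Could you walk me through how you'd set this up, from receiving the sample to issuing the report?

I'd culture and phenotype locally, and send every C. fetus isolate to the capital for subspecies confirmation, since glycine tolerance alone can mislead.

1. Obtain genetically typed reference strains of both subspecies, including venerealis biovar intermedius, and practise recovering them from spiked washes.

2. Request washes in 20 to 30 mL of PBS, delivered within four hours. For longer journeys, supply Lander's transport enrichment medium for inoculation on the farm and unrefrigerated delivery by the next day. Log collection and arrival times.

3. Plate fresh washes on Skirrow agar. Also place a few drops on a 0.65 µm filter on blood agar for 30 to 45 minutes, then remove it. This recovers polymyxin-sensitive strains. Incubate Lander's for three days at 37°C before plating likewise.

4. Incubate at 37°C with microaerobic sachets, including a venerealis control in each jar. Read at days three, five and seven.

5. Check smooth, grey-pink colonies of 1 to 3 mm under phase contrast for darting, curved rods, and subculture promptly.

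6. Look for positive oxidase and catalase, usually growth at 25°C, and no growth in air or 3.5% salt. Blackening of TSI suggests C. sputorum or C. hyointestinalis instead.

7. Spot a McFarland 1 suspension of a 48-hour culture onto blood agar with a glycine series, say 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v, counting the blood), in duplicate, alongside the controls. Read at three to five days. Venerealis can tolerate up to 1.1%, so the usual single 1% plate can miss it. Call subspecies fetus only with growth above 1.1%, and otherwise presume venerealis if the plain plate grew. That cutoff isn't firmly established, so check that it separates your controls on your medium. Biovar intermedius is venerealis that, like fetus, produces H2S in cysteine medium, detected with lead acetate paper.

8. Send fresh growth in charcoal Amies for PCR, and keep a glycerol stock at -70°C, or ask the capital to.

9. Report "C. fetus isolated, presumptive subsp. venerealis (or fetus), confirmation pending", "C. fetus not isolated", or "unsuitable, please resample" for late or overgrown samples. Notify the veterinary office at the presumptive stage.

One negative doesn't clear a bull, so recommend three washes about a week apart during sexual rest. Booking a fixed weekly sampling day also keeps your media fresh.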